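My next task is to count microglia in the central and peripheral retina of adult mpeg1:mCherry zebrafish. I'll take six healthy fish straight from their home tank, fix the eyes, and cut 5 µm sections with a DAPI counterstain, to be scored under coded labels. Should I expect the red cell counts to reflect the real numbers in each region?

People will ask about observer bias, but the coded labels take care of that. I'm more interested in my reliance on a single marker, because provoked cells can lose a marker and drop out of the tally. Neutrophils do so when isolation makes them shed the enzyme that a blood analyser looks for. Similarly, 24–72 hours after a retinal lesion, mpeg1:mCherry misses many apparent macrophages, which then have to be counted with L-plastin and checked with Mpx and H&E.

That failure needs an insult to activate or recruit cells, and these fish will have had none. In undamaged retina, essentially every leukocyte expresses the reporter, so I expect faithful counts. I'll score nucleated red cells in three or four non-adjacent sections per fish, and report each region per 100 µm of retinal length.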